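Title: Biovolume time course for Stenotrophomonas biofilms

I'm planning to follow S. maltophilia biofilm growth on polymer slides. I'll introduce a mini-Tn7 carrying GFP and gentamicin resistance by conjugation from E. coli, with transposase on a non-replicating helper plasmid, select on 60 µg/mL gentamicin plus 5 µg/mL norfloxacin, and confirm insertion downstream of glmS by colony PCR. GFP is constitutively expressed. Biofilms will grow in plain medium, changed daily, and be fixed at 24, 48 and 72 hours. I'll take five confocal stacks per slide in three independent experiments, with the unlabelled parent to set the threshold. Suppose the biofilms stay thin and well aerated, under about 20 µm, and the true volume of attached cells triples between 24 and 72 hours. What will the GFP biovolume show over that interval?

Biovolume counts the voxels above a fluorescence threshold, so it follows cell volume as long as cells remain detectably green throughout the stack. The main thing to consider is whether they could lose the label over three days without gentamicin. That would matter for a plasmid, but mini-Tn7 sits in the chromosome and is copied with it. The transposase helper cannot replicate and is lost, leaving the insertion stable, so descendants at 72 hours should be labelled just like cells at 24 hours.

Constitutive expression keeps replenishing GFP, good aeration lets its chromophore mature, and a depth under 20 µm causes little signal loss. Modest changes in brightness have limited effect when cells are well above threshold. Optical blur enlarges absolute volumes somewhat, but does so broadly similarly at each time point with the same settings.

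The GFP biovolume should therefore rise about threefold between 24 and 72 hours, tracking the true increase in attached cells within the usual variation between fields and experiments.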